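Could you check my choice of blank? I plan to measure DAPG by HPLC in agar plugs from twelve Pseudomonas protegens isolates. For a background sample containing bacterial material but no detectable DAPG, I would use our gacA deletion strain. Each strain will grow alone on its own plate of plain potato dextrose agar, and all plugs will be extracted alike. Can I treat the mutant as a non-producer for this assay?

Yes, it is a suitable negative control. A strain lacking GacA makes no detectable DAPG under the conditions you describe.

That label becomes unsafe when the cells can obtain phloroglucinol. The mutant loses its own supply of this intermediate but can still convert it, so it produces DAPG on agar to which phloroglucinol has been added. You would also need to consider an outside supply in soil or mixed culture. Your strains will grow alone on plain agar, so there is no call for an extra deletion or a feeding test.

Grow the mutant alongside the isolates, using the same batch of medium and the same incubation. Extract equal amounts of agar, and include an uninoculated plate to identify peaks from the medium. Run a DAPG standard series to establish retention time, calibration and detection limit, then quantify the isolates as usual.

Go ahead with the gacA strain as your blank, and describe it as making no detectable DAPG in pure culture on this medium.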